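Dear student,

Measuring fucose and sulfate tells a chemist whether purchased fucoidan, a seaweed polysaccharide, is what it claims to be. Some powders turn out to be mostly other substances, and without that check their behaviour would be published as fucoidan's.

Cereal chemists have a related difficulty. Equally rated lots of digestive enzyme can disagree about how much starch in wholemeal resists digestion, possibly because the flour hinders some lots. Even the contrast between two wheats changes. In both fields, results follow the source while the label stays constant.

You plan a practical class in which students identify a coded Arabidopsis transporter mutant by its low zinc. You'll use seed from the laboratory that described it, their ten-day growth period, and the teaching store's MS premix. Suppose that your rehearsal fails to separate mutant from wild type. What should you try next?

Your medium shares only a name with theirs, and unspecified contents can decide a contrast. Like the fucoidan, either powder may depart from its description; like the wheats, your lines may respond unequally. You could end up discarding perfectly good seed.

Here, though, you may actually want the extra ingredient. Some commercial MS contains citrate, 50 µM in one product, which the standard formula omits. It can lower seedling iron and bring out a mutant's zinc deficit.

Make MS from individual salts, and rehearse both lines with 0, 50 and 100 µM citrate at pH 5.7, alongside their medium. If citrate restores the contrast, write it into the class recipe as a separate treatment beside the citrate-free baseline.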